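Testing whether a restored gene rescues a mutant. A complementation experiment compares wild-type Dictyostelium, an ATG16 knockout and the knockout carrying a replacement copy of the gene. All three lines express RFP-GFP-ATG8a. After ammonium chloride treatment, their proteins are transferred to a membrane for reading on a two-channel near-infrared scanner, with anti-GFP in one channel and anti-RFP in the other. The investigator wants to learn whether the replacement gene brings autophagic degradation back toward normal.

Judge rescue from the band near 54 kDa that appears in both channels. Under these conditions, ATG8a can be removed while the two fluorescent proteins remain connected, making RFP-GFP the product that accumulates. Free GFP may be undetectable even in wild type. An analyst who passes over the larger fragment as an intermediate and measures at 27 kDa would find all three lines near zero, with neither defect nor rescue visible.

Prepare each line with two consecutive two-hour exposures to 100 mM NH4Cl, which slows lysosomal digestion and lets the product build up. Harvest untreated cultures as well. Predict fragment sizes from the construct and its linkers, and scan the membrane from 20 to 100 kDa.

Next, overlay the channels. The complete reporter, near 70 kDa, and the cleaved pair should each carry both signals. An ATG8a antibody, where available, should recognize only the upper of these two bands. Take all numerical values from the GFP channel, since intensities from different antibodies are not interchangeable. After background subtraction, calculate:

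Fraction cleaved = 54 kDa signal / (54 kDa signal + 70 kDa signal).

Inspect 27 kDa too. A GFP band there belongs in both numerator and denominator only when the controls show that it requires autophagy.

Rescue appears as a rise from the knockout value toward that of identically treated wild type. The knockout may retain a faint product band, because some autolysosomes still form without ATG16. For confirmation, image living cells and divide red-only puncta by the sum of red-only and yellow puncta. This proportion should recover as well, though perhaps by a different factor.

The fraction is a proposed comparative index and does not give a degradation rate. The fragment pattern has been established for just one construct and treatment, so use the wild-type and knockout lanes to verify which fragment follows autophagy with any other linker or fluorophore.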